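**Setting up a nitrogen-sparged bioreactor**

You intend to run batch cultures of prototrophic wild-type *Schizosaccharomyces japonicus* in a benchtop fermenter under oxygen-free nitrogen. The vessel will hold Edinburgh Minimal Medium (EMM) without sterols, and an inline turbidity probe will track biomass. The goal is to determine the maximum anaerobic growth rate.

**Possible symptom:** Turbidity stays flat, suggesting a need for oxygen or sterols. The yeast requires neither. Anaerobic EMM can deliver near-aerobic rates at 37 °C, but success varies by laboratory, and the reason remains open.

**Check:** Before committing, run replicate pilots at your operating temperature in EMM and yeast extract with supplements (YES). Use aerobic overnights to start oxygen-purged seed cultures in matching medium, and inoculate the vessel when exponential growth ends. Judge growth only from then on. Include aerated EMM, plus viable *S. pombe* passaged under nitrogen in both media.

**Action:**
- If *S. pombe* keeps multiplying, check for oxygen entry and repeat before interpreting anything else.
- If anaerobic EMM sustains *S. japonicus*, retain it.
- If YES or aerated EMM also fails, inspect the strain, media and rig.
- If anaerobic EMM alone fails, even in the seed culture, change to YES or, for defined conditions, buffered, supplemented yeast nitrogen base. Each supports oxygen-free growth at 30 °C. Confirm growth in your vessel, then measure the rate in that medium.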